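An electrophysiologist would naturally assume that a mild pipette solution leaves a synapse as it was. Yet at some rat cortical connections, responses nearly double within half an hour of tapping into the sending cell. The solution replaces the cell's contents, possibly removing a brake on transmitter release.

A microbiologist might equally trust a heme sensor carried by both mutant and normal bacteria. But this sensor, which destroys heme to report it, can reverse which strain holds more. Chemical tests on those same cells merely confirm the altered state.

What I take from both is that measuring everything identically doesn't leave it undisturbed.

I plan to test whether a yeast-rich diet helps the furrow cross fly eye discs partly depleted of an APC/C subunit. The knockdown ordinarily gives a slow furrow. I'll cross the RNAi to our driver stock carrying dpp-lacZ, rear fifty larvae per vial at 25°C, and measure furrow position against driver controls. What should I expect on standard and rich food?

Both diets would act on animals with a measuring device built in, so even my baseline could be shifted. The transgene stands where the pipette and sensor stood. The bacteria are the closer match, since their distortion depends on genotype, but neither case gives me a direction.

For this knockdown, dpp-lacZ is known to be capable of preventing furrow formation while leaving controls normal, for reasons still unsettled. I might therefore find no furrow on either food, and dismiss a diet that really helps progression.

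I'll run the diets in reporter-free larvae, where I expect a slow furrow on standard food and have no prediction for rich food. I'll record furrow presence and Elav-positive area divided by eye field area, using phospho-Mad for Dpp activity. Alongside, I'll raise control and knockdown siblings carrying dpp-lacZ. If the knockdown's effect differs in them, I'll treat that chromosome as a modifier and leave it out.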